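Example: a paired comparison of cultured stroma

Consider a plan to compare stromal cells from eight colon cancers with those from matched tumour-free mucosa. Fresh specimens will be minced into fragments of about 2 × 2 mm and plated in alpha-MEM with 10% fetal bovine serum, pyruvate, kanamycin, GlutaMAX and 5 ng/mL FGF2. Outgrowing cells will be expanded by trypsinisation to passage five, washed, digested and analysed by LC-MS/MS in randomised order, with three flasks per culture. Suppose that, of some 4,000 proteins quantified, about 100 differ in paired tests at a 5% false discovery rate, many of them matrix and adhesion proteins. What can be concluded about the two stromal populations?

I'll follow the cells first. Each fragment contains fibroblasts, epithelium, vessels and blood cells, so I wonder whether the last two could supply the differences. Lymphocytes and granulocytes die or leave with medium changes. Macrophages adhere, but divide little and resist trypsin, while endothelial cells compete poorly on ordinary plastic in this medium, despite the FGF2. At roughly threefold expansion per passage, five passages dilute a non-dividing contaminant a few hundredfold. To explain many of the hits, it would have to persist at appreciable levels and consistently on one side of the pairs. That is unlikely, and I could check the data for CD45, CD31 and von Willebrand factor.

The fibroblast-like cells are themselves filtered, because I keep only those that migrate out and multiply. Weeks in serum and FGF2 on stiff plastic will also erase some differences that depended on the tissue environment. Both sides receive the same treatment, however, so this limits the scope of the result without making it spurious. What remains could reflect either a lasting change in the cells or different proportions of stromal subtypes.

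Next I follow the proteins. Washing removes most serum and soluble secreted material, and harvesting and digestion can leave cross-linked matrix behind. A matrix protein's value therefore describes what was recovered with the cells, which need not equal total production. Randomised running protects against instrument drift, and with flasks averaged to give eight pairs, I would expect only about five of the hundred hits to be false.

I would conclude that stromal cells grown from these cancers differ reproducibly from their matched mucosal counterparts in about 2.5% of the quantified proteins, including many matrix and adhesion proteins, and that the difference is present after five passages under common conditions. This supports a persistent tumour-associated stromal phenotype. Whether the same proteins differ in the patient, and whether the other proteins are truly unchanged there, would require examination of the tissue.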